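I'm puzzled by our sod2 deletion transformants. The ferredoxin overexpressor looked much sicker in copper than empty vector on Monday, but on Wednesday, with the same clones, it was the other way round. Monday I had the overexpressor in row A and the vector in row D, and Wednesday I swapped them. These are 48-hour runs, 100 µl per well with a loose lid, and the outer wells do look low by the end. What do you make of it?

This looks like an edge effect from evaporation, since whichever strain sat in row A was the sick one. Water loss concentrates the copper and the medium, and a sod2 deletion on the steep part of its dose response could be sensitive to quite a small change. Neither run tells you yet whether the ferredoxin has an effect.

Repeat using only the inner 60 wells, with 150 to 200 µl of culture each and 200 µl or more of water in the perimeter wells. Alternate the strains across the plate, using three or four transformants of each at the same starting OD, with and without copper. Use a well-fitting lid or an optically clear, gas-permeable seal, and keep the volume, cover and shaking constant, because aeration matters for sod2 cells. Include a copper dose on either side of your usual one, as it may seem milder with less evaporation. Run both plasmids in the SOD2 parent too, since losing Sod2 can erase or reverse ferredoxin's protection, possibly because the extra clusters release harmful iron.

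To confirm the cause, run one culture in copper in rows A and D under the old conditions. Row A should grow worse again. You can also compare Monday's row D with Wednesday's for a rough preview, although that confounds strain with day.

If the inner wells still give inconsistent results, measure doubling times in shaken flasks.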